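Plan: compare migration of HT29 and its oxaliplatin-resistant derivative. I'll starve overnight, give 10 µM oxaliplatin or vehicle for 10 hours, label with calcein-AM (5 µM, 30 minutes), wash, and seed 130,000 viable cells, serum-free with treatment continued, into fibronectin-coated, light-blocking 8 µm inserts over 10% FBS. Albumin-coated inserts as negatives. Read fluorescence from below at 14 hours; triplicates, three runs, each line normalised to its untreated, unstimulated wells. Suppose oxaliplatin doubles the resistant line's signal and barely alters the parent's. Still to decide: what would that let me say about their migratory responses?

What we read from below is the number of cells that crossed, multiplied by the dye each retains. Division only shares out preloaded calcein, so proliferation cannot readily double it.

Could brightness do it? Calcein leaks over 14 hours, and resistant cells may export it faster, but a fixed difference between lines cancels in our within-line comparison. Oxaliplatin itself would have to double loading or retention, which seems unlikely with this short exposure. We can check using identically treated, labelled cells in ordinary wells.

Next we ask whether the parent is simply injured. We seed viable cells, but exposure reaches 24 hours by the reading. Hiding a doubling would require losing about half of them, whereas this dose should mainly cause arrest by then, with most death coming later. Endpoint viability in those same wells would confirm that.

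Taking the doubling as drug versus vehicle over the same FBS, we can say that oxaliplatin increases the resistant line's migration through fibronectin-coated pores roughly twofold, with little response in the parent under these conditions. Our normalised values don't tell us which line migrates more in absolute terms, or whether the increase comes from speed, direction sensing or attachment.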